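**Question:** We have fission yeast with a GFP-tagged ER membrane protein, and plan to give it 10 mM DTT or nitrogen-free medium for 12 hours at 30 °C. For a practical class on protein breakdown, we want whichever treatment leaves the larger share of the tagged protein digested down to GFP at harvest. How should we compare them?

**Best answer:** I'm normally wary when a treatment can affect the step that generates the measured product, because the product then misrepresents earlier events. Sugared soil, for example, can release less carbon dioxide from its organic matter even though decomposition may be continuing.

In yeast, DTT can inhibit vacuolar proteolysis, so free GFP can understate how much ER was captured or delivered. Ranking ER-phagy induction would call for microscopy. But you want completed digestion. If DTT leaves delivered protein intact, that protein really is undigested, and belongs in your answer as such.

Run an ordinary anti-GFP blot with an untreated lane, divide free GFP by free plus full-length, and take the treatment with the higher fraction.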